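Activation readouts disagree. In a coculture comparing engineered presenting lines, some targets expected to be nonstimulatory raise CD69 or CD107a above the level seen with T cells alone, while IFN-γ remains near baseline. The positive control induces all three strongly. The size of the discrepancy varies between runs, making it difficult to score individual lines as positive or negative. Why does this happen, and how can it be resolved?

Most likely, your presenting lines provide weak stimulation that crosses the threshold for CD69 and degranulation but not for IFN-γ. Alloreactivity or self-peptide recognition, helped by adhesion and costimulatory ligands, can do this, and CD69 also responds to cytokines alone. T cells alone miss all of this, so the proper baseline is the same parental line expressing similar levels of HLA with an irrelevant peptide.

The variation between runs probably reflects T cell state and target condition. Use T cells at a fixed interval after stimulation, usually 10 to 14 days, and rest them overnight with little or no IL-2. Keep targets above 90% viable, mycoplasma-free and at a fixed ratio, such as 1:1. Gating can contribute too, since conjugates, dead cells and NK cells all inflate the signal. Dye-label the targets and gate on live, dye-negative CD3+ CD8+ singlets.

To separate the causes, run one plate with parental, irrelevant-peptide and suspect lines, plus a cognate peptide titration to show what weak recognition looks like. Add class I blockade (W6/32 at 10 to 20 µg/mL, against an isotype) and target supernatant alone. Blocking points to HLA recognition, while activity in supernatant points to cytokines or contamination. If your T cells are transduced, the untransduced cells in each well are a useful control, because a response confined to transduced cells implicates your receptor. If the parental line itself gives blockable activation, knock out its endogenous HLA or change hosts.

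For scoring, measure CD107a and intracellular IFN-γ and TNF at five to six hours, with CD107a antibody present throughout and monensin plus brefeldin A added after the first hour. Subtract the matched negative and fix a cutoff beforehand, such as three standard deviations above the negatives for CD107a and one cytokine, reproduced across three runs. Treat CD69 as supporting evidence. A line that repeatedly gives blockable CD107a alone should be reported as weakly stimulatory, with CD137 at 24 hours as a tiebreaker.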